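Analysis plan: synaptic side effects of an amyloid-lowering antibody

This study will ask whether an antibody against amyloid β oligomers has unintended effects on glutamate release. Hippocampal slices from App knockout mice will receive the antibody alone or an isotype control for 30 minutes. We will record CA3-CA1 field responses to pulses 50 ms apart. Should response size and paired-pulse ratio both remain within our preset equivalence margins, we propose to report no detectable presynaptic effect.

The paired-pulse ratio will be interpreted conventionally. An unchanged ratio is unsafe evidence when hippocampal synapses are exposed to amyloid β oligomers, because low doses can increase release without shifting it. Findings under that exposure vary between laboratories, and such experiments call for checking release by imaging.

Our slices lack the precursor from which amyloid β is made, and no peptide is added. Neither arm therefore contains oligomers that could act on receptors, terminals or inhibitory circuits, and the concern does not apply under any proposed mechanism.

For each slice, we will divide the mean second slope by the mean first slope during the last 10 minutes of baseline and again at the end of treatment. Changes in this ratio and in the first slope will be compared between arms using a mixed model, with animal as a random effect. If both confidence intervals lie within the equivalence margins, we will report that the antibody has no detectable effect on release in this preparation.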